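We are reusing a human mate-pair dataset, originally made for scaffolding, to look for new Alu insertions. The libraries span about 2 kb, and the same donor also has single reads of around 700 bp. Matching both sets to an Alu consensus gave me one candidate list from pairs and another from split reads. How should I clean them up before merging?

The usual filter is a narrow margin around reference Alus, but it overlooks Alu's ancestor, 7SL RNA, whose loci also match the consensus. It also ignores how far mates reach. Remove candidates within 200 bp of a 7SLRNA annotation from both lists. For pair-only calls, also exclude one library fragment length on either side of reference Alus, about 2 kb here, since ordinary pairs can mimic insertions across that span. This hides much of the genome, so spare your uniquely anchored long split reads, which are unaffected by fragment size. Check both widths by plotting call density against distance.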